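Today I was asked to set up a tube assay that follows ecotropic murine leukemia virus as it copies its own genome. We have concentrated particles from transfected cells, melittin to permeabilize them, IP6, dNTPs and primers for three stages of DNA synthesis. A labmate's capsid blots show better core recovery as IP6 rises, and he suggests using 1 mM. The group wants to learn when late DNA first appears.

What my reagent list lacks is ribonucleotides. IP6 and dNTPs alone support only weak synthesis in permeabilized MLV, and products of about 1.5 kb all but vanish, leaving me little to time. I can use all four rNTPs, or either ATP or CTP alone at 6.7 mM. GTP, UTP and surplus IP6 hold cores together but cannot substitute.

That also means the blots can't choose my conditions. Synthesis is best at 40–80 µM IP6 and drops above 160 µM, even as recovery improves. I'll optimize on DNA yield.

1. I'll prepare a 2x mix from neutralized nucleotide stocks, with 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP. It also needs 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 104 µM dATP, 120 µM dCTP, 92 µM dGTP, 160 µM dTTP, 80 µM IP6 and 12.5 µg/mL melittin. It works with nucleotides exceeding magnesium, so I'll leave that ratio alone.
2. I'll digest leftover plasmid in the particles with DNase, then inactivate the enzyme.
3. Each tube will receive 10 µL of mix, 8 µL of particles and 2 µL of water.
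4. I'll incubate at 37 °C and stop tubes at intervals through 10 hours. Any extension needs its own time points, because early and intermediate products can peak and then decline.
5. I'll column-purify the DNA, measure early, intermediate and late targets by qPCR, and verify long products by endpoint PCR.
6. Separate controls will lack rNTPs, IP6, melittin or dNTPs, and another will contain AZT triphosphate. All five should give much less signal.

Why ribonucleotides help is unknown. The evidence covers a single MLV buffer system, so if I raise the dNTPs or alter free magnesium, I'll repeat the control without rNTPs.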